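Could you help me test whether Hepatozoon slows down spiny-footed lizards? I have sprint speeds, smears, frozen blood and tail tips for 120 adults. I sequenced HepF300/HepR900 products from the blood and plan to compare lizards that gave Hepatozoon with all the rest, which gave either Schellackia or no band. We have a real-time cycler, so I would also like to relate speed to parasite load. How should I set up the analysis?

A clean Schellackia sequence from these primers can come from a lizard that also has Hepatozoon, because they preferentially amplify eimeriorinids in mixed infections. Your comparison group may therefore contain infected runners, which could blur a real effect. Settle infection status before modeling speed.

1. Move every Schellackia lizard out of the comparison group and mark its Hepatozoon status as unresolved.

2. Work from blood, extracted by salt or kit. Expect tail tips to lose roughly a third of detectable infections.

3. Retest the unresolved lizards by melt-curve qPCR or with hemogregarine-specific HEMO primers. Gamonts on a smear also establish hemogregarine infection, but returning an animal to the comparison group requires a negative independent molecular test.

4. Extend qPCR to all animals. Light infections among your bandless lizards probably outnumber the masked ones. Standardize DNA to 10 ng/µl, include plasmid standards from 5 to 500,000 copies, and place the cutoff where replicates start to disagree by more than one cycle.

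5. Calibrate melting temperatures with your own controls. Mixed infections may add a peak a degree or two above the Hepatozoon peak, which you should verify by sequencing. Leave mixed samples out of the load analysis, since both products fluoresce.

6. Tabulate all methods against each other for each parasite, accepting any verified positive. For P positive and U unresolved lizards out of N, detected prevalence lies between P/N and (P+U)/N.

7. Now compare speeds, counting any unresolved lizards first as infected and then as uninfected to see whether the conclusion changes.

Be cautious about calling any infection Hepatozoon alone, because every method misses some eimeriorinids and the qPCR may favor Hepatozoon. The strength of masking has not been measured, so test known mixtures before making claims about co-infection and speed.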